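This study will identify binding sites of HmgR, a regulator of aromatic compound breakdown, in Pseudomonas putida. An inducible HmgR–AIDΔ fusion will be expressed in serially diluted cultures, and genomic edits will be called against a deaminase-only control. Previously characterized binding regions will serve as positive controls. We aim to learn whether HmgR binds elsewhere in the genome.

The provisional harvest will be at 24 h. Longer induction cannot be assumed to add signal, since LasR–AIDΔ editing in glycosylase-deficient P. aeruginosa falls after peaking at about that time. HmgR's timing remains to be established.

We will store pellets from three independent induced cultures at 12, 24, 36 and 48 h and Sanger-sequence bulk PCR products from two or three detectably edited control regions, as available. If a decline exceeds between-replicate variation, we will genome-sequence the peak samples. If editing rises or plateaus, we will use the earliest samples showing maximal editing.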